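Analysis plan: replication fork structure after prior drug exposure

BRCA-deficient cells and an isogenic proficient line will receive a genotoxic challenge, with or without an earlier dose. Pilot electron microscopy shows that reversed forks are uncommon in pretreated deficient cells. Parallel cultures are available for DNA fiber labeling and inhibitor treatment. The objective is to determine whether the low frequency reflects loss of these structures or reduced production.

The primary contrast will be reversal with versus without pretreatment in proficient cells receiving no mirin. Intact fork protection makes this our best indicator of formation. Replication will be sufficient to detect a relative decline of about one third.

Degradation will be assessed independently from first-label tract lengths on two-color fibers. The assay will be accepted only if deficient cells given the challenge alone show mirin-sensitive shortening. Internal daughter-arm gaps, excluding junction gaps, will be scored in all microscopy samples and confirmed with S1 nuclease on fibers.

We will not estimate degradation by subtracting reversal without mirin from reversal with it. The inhibitor also lowers detectable gaps and may redirect repriming forks, inflating that difference. Redirection is not established, so any mirin samples will be checked for gap loss.

We will infer degradation if mirin rescues both shortened tracts and reversal. We will infer suppressed formation if tracts remain intact, gaps increase and the primary contrast shows a decline, while acknowledging that short resection could go undetected. Other patterns will be reported as unresolved.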